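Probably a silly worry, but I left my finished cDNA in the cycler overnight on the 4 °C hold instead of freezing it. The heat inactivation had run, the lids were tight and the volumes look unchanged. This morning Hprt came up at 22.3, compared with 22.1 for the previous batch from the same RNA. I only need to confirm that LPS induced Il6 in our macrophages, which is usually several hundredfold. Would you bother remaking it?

No, I'd use it. Finished cDNA is fine overnight at 4 °C, and a 0.2 cycle difference in Hprt is ordinary variation between reverse transcriptions. A several hundredfold Il6 induction is a shift of eight or nine cycles, so it will be obvious.

Go ahead with Il6 and Hprt on your treated and untreated samples, with your usual controls, and put the remaining cDNA at −20 °C.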